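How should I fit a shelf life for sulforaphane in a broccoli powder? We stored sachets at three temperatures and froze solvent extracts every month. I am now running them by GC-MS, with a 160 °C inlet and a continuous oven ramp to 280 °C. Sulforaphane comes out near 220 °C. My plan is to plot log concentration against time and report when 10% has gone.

Before fitting anything, make sure the instrument is not destroying some of what survived storage. At your elution temperature, sulforaphane can turn into 3-butenyl isothiocyanate inside the column, and a cool inlet cannot prevent that. Any variation in this loss could distort a decline as small as 10%.

Run a pure standard in full scan and display m/z 113 from start to finish. Column breakdown gives a broad rise just ahead of sulforaphane, carrying the product's spectrum. The product's normal early peak can look reassuringly tiny all the while.

The remedy is to stop the ramp at 150 °C until sulforaphane is completely out. Allow 14 minutes initially on a 30 m 5%-phenyl column with helium at 1.5 mL/min, then heat to clean it. You can raise the inlet to 225 °C at a 20:1 split, which should cost under 1%, and run the transfer line at 250–290 °C.

The size of column losses is poorly established, so compare both programs using response relative to an internal standard. Then recalibrate, remeasure and fit your slopes.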